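Lock an uncertain assumption into an analysis, and its error reappears in the numbers you set out to estimate.

Evolutionary biologists meet this when they describe a continuously growing culture as a series of separate generations. The model can match a strongly advantageous variant's rise, yet overstate how often it appears, because that rate compensates for faulty timing. Which omitted process matters most is unknown.

Microscopists meet it when they press a probe into an artery and assume a sugar-rich coat everywhere. Bare patches are fitted as a short coat on a stiff cell, so pooled stiffness rises and lost coverage passes for thinning.

Both get believable numbers with no warning, and so can users of our freezing chambers.

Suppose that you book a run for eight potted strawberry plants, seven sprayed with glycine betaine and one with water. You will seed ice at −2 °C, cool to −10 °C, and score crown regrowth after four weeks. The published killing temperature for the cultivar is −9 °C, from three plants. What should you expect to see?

The locked assumption is that every unsprayed plant dies, and the number left to compensate is the spray's benefit. Like the variant's rate and the cell's stiffness, it is liable to come out high. If half your plants can survive anyway, a worthless spray will seem to rescue three or four, and one control cannot expose the mistake.

Be prepared for survivors with or without spray. Three published deaths leave room for 63% survival at the one-sided 95% limit, and going a degree colder in a different chamber confirms nothing. Four survivors out of seven, next to one dead control, gives a one-sided p of 0.5 and should not be reported as protection. Until many recent controls have consistently died in this setup, please bring equal, randomised groups and freeze them together. We advise six per group at the very least, and about 26 to resolve 90% against 50%.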